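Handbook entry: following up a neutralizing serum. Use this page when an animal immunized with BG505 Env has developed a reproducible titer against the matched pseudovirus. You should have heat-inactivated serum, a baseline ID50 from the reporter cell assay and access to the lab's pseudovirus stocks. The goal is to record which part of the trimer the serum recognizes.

Most people reach for P291S, but it blocks both 241/289 hole and C3/V4 antibodies.

1. Run the 241, 289 and 465 knock-ins individually beside C3/V4 mutants, since only patterns distinguish these sites. Flag ID50s under 50% of parent.
2. Treat 241 loss with C3/V4 mutants spared as provisionally hole-directed, because fusion-peptide antibodies can match it.
3. Label 357–360 or 396 losses "C3-region," because two epitopes share them.
4. Refine that label. Needing glycans 339/392 while tolerating 241 suggests C3/V4. Losing activity on 465 while tolerating 241 and 289 suggests C3/465, although this separation remains unvalidated.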